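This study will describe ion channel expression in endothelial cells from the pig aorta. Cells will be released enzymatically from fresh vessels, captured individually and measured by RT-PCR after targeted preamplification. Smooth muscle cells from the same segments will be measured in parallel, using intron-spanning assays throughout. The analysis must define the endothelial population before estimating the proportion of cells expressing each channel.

Preamplified assays detect trace transcripts as well as abundant ones, so detection alone does not establish lineage. Mouse aortic endothelium can be uniformly weakly positive for Myh11, in which case excluding all positives eliminates it. The mouse evidence is sparse and may not extend to pigs, so we will inspect the distributions before filtering.

Among imaged singlets expressing GAPDH and HPRT1, MYH11 Ct will be plotted for CDH5-positive candidates and smooth muscle. If most candidates are negative, strict exclusion will apply. If weak signal is widespread, the cutoff will be the midpoint of the group medians, conditional on a clear gap. Candidates with higher Ct or undetected MYH11 will be retained, and overlapping cells reported as ambiguous. PTPRC detection will exclude a cell.

Identity will be corroborated by endothelial ADGRF5 and ADGRL4 together with low or absent LGR6 and MRGPRF, once these markers are checked in porcine cells. Strong expression of both sets will indicate a probable doublet.

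We will report losses per marker, repeat estimates at cutoffs one and two cycles either side, and flag channels that covary with residual MYH11.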